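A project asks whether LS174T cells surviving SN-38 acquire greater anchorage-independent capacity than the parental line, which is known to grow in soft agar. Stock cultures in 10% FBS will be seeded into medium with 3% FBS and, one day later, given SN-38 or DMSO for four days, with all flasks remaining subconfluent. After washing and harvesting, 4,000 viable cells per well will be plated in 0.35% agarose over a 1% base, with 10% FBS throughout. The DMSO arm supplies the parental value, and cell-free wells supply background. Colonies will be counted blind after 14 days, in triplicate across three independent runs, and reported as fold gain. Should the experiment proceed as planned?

The fold gain depends as much on its denominator as on the survivors. The question concerns the parental line, which is maintained in 10% FBS, but the cells supplying the parental value will have spent five days in 3% FBS. They are the correct vehicle control for the drug. Whether they still form colonies like the parental stock is an assumption that nothing in the design tests.

Several other concerns are already covered. Subconfluent flasks exclude crowding as a cause of poor control growth, plating equal viable numbers accounts for cells killed outright, and washing limits drug carryover. Blind counts and independent runs address scoring bias and reproducibility, while cell-free wells reveal artefacts in the agarose. None of these would expose a consistent loss of colony-forming ability in the DMSO arm.

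Such a loss is plausible, though not certain. Cells that continue dividing in reduced serum may run short of growth factors and reach harvest viable but poorly able to start a colony in suspension. Returning them to 10% FBS may restore them, but recovery without attachment cannot be assumed. Nor must the effect cancel between arms, since cells arrested by SN-38 have different demands and may respond differently to low serum. If the stock gave 200 colonies, the DMSO arm 40 and the survivors 160, you would report a fourfold gain for cells that actually performed worse than their parents. Knowing that LS174T grows in soft agar would flag a nearly empty control well, but would not reveal a partial reduction.

Proceed only with one added arm in each run: subconfluent parental cells kept in 10% FBS, harvested and plated alongside the others at 4,000 viable cells per well. If they match the DMSO arm, the planned fold gain stands. If they differ, use the stock cells as the parental reference and report the DMSO comparison as the drug's effect under reduced serum. Claim increased capacity only if the survivors exceed both.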